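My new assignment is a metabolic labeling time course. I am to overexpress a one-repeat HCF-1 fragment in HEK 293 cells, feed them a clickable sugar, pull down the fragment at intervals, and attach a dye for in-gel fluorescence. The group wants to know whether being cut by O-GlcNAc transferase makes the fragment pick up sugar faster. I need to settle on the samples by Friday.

Above all, I should block cleavage by disrupting docking, leaving glutamate 10 alone. That means alanines at repeat threonines 17, 19, 21 and 22, and the upstream region will still bind the enzyme. A second construct, missing the whole recognition sequence, will confirm the answer.

The tempting E10Q control lowers upstream glycosylation through the substitution itself, while simply losing cleavage changes little. A dim E10Q lane could therefore fool me. That effect is best established for one peptide by mass spectrometry, and my dye will report new sugar across the fragment, so I will include E10Q only to check whether it shows here.

I need matched expression, identical labeling times, replicates and a blot showing that both controls stay intact. For each band, I will divide fluorescence by protein signal, keeping wild-type precursor and product separate and remembering that product inherits label from precursor.

I will count slower labeling confined to E10Q as a mutation artifact, and base Friday's design on the docking mutant and deletion.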